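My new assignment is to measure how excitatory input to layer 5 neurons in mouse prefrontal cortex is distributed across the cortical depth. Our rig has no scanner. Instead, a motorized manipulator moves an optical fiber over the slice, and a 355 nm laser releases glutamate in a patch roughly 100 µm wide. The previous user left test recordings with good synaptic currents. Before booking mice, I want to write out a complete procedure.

A fiber illuminates a mixed population just as a scanned spot does. Parvalbumin (PV) interneurons will fire soonest and probably stop some excitatory cells from firing, by different amounts at different depths. Voltage clamp cannot recover spikes that never happened. GABA-B antagonists miss this fast inhibition, and GABA-A antagonists make slices epileptiform. I need to switch PV cells off around each pulse.

1. I will inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks early. It spreads only 0.5–1 mm, so I must check coverage.
2. I will use room-temperature ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5, recording with cesium gluconate near −60 mV.
3. I will start at 50 mW for 0.3–0.8 ms, adjusting for the fiber, and visit sites 100 µm apart pseudorandomly, one every 5 seconds.
4. Full-field 593 nm light will begin 7 ms before each pulse and end 60 ms after it. Its intensity must eliminate evoked spikes in labeled PV cells recorded cell-attached.
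5. Every neuron gets a map with yellow light and one without.
6. I will total the amplitudes of EPSCs with onsets at 3–25 ms, excluding earlier direct responses, and subtract spontaneous rate × mean amplitude × 22 ms.
7. Near −5 mV, I should see IPSCs starting at 2–10 ms shrink while later ones largely persist. The EPSC rate should settle within about 10 ms, or I will suspect polysynaptic recruitment.
8. I will report the silenced profile and each layer's silenced-to-control ratio. Any spike counts used for normalization need matching illumination.

The mechanism is inferred from sparse evidence in another area, so my own ratios must establish the effect here. My estimates will remain lower bounds because some PV cells lack opsin, other interneurons stay active and axons are cut.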